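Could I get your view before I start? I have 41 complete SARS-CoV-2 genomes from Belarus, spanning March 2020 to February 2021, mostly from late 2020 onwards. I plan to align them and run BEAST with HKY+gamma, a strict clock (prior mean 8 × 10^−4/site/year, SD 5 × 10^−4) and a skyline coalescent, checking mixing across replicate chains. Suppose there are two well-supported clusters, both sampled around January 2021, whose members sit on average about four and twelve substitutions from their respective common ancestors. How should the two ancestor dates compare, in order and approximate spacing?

The cluster with twelve substitutions should have the older ancestor, by roughly four months. I'd expect about July 2020 for that one and about November 2020 for the other.

Your rate, across a genome of about 29,900 bases, gives roughly 24 substitutions a year, or two a month. Four substitutions therefore take about two months and twelve take about six, both counted back from January 2021.

I do wonder whether 41 genomes, mostly collected late, can say much about the rate themselves. But the March genomes and the winter ones are separated by enough time for something like 15 to 20 substitutions, which gives some calibration. Even if that signal is weak, your prior is centred on a sensible rate for this virus in 2020. And under a strict clock both clusters share the rate, so an error would stretch or shrink both ages together. At 5 × 10^−4 the gap would be about six months, and at 1.1 × 10^−3 about three. Reversing the order would require the more diverged cluster to have accumulated changes over three times as fast, and nothing you describe suggests that.

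So I'd go ahead as planned. Expect each date to carry an interval of a month or a few either way, wider for the older ancestor, with the twelve-substitution cluster roughly three times as old at sampling.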